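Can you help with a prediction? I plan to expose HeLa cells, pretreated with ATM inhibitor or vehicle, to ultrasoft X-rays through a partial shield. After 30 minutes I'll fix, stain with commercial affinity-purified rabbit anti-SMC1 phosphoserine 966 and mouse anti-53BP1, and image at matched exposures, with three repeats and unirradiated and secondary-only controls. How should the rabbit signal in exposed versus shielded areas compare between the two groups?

ATM is the main kinase phosphorylating SMC1 serine 966 at 30 minutes, so the signal should follow both exposure and ATM activity. Could the antibody merely detect unphosphorylated SMC1 gathering at breaks? That would require both poor phosphospecificity and substantial local enrichment. Cohesin is abundant throughout the nucleus and damage adds relatively little locally, so such binding would mainly raise background in both areas.

With vehicle, expect clearly brighter rabbit staining in exposed areas, overlapping 53BP1, while shielded areas stay near unirradiated levels. With ATM inhibitor, that contrast should be greatly reduced, perhaps leaving a faint signal from related kinases.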